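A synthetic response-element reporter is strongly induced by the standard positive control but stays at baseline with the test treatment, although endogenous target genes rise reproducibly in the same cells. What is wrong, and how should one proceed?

Most likely nothing is broken, and the treatment induces those genes through something other than that element alone. The positive control shows only that the reporter works for that stimulus, and native genes also respond to other transcription factors, distal enhancers and changes in mRNA stability.

The decisive experiment is to knock out or deplete the factor and repeat the treatment, with the positive control alongside. Measure reporter mRNA and several endogenous targets over a time course, such as 0.5, 2, 6 and 24 hours in mammalian cells.

- If the genes still rise without the factor, another pathway is responsible. Look for shared promoter motifs, and use intronic qPCR or metabolic labeling to separate transcription from stabilization.
- If induction needs the factor but reporter mRNA stays flat, the activation is probably too weak or depends on partner factors or chromatin context. Use a native promoter reporter with and without the element mutated, ideally integrated.
- If reporter mRNA rises but activity does not, the response is too brief or the treatment inhibits translation or the enzyme. Giving the treatment together with the positive control quickly reveals interference, and you can then use RNA as the readout.

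Don't require the two readouts to agree. With yeast Hsf1, for example, a synthetic reporter can respond well to heat yet miss glucose starvation that induces native targets. That pattern doesn't hold in every lab, so check both reporter types against each of your treatments.

If the factor is essential, use acute depletion or check its occupancy by ChIP. Until then, report that the treatment induces the genes, without claiming or ruling out that it activates the factor.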